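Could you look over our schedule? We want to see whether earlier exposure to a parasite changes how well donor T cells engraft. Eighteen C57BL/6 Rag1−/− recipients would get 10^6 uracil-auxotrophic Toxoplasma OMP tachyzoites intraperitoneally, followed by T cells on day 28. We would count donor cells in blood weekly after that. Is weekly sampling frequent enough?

Your recipients would spend four weeks without T cells, and that OMP dose kills Rag1−/− mice in two to three. The parasites multiply while remaining auxotrophic, so a clean culture test will not protect your cohort.

To keep the day 28 transfer, choose a lower dose or another strain and try it in about four knockouts and four wild-type controls. Follow them through the transfer date with humane endpoints. If any sicken, count peritoneal parasites and reculture them, washed, with and without uracil. Replace a stock that grows unsupplemented, and otherwise revise the inoculum and repeat. Schedule all eighteen once a pilot group stays healthy.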